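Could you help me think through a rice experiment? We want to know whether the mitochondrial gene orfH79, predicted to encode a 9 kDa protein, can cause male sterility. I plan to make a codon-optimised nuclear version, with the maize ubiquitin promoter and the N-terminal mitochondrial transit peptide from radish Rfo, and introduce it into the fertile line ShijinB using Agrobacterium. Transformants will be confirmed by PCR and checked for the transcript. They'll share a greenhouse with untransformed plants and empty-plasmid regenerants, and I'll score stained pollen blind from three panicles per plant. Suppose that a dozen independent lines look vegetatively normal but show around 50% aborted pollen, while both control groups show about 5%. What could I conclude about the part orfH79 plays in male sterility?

My first question is whether something other than the transgene could abort this much pollen. Tissue culture and T-DNA insertion can both reduce fertility, and a translocation can even give about 50% abortion. But that would have to happen in a dozen independent lines while sparing the empty-plasmid regenerants, which is very unlikely. The figure also makes sense for a product acting within the pollen itself, since a plant hemizygous at one locus passes the construct to half its grains.

Next I wonder whether a radish transit peptide would work in rice. If import or cleavage failed, the plants would make a misplaced or enlarged protein, and PCR and transcript checks would not reveal it. However, mitochondrial import and processing are well conserved among flowering plants, and presequences routinely work across the dicot and monocot divide. To overturn the reading, targeting would have to fail substantially and the resulting fusion would also have to kill pollen by an unrelated route while leaving the plant normal. Failed import would more probably give no phenotype, and incomplete cleavage would still deliver ORFH79. A mitochondrial Western would confirm the details, but I don't see this as a likely alternative explanation.

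I also consider whether strong expression of any imported protein might harm pollen. That would require enough burden to kill half the grains in line after line, whereas plants generally tolerate mitochondrially targeted reporters well. The ubiquitin promoter does mean that the dose may differ from the native one.

I would conclude that expressing ORFH79 with a mitochondrial targeting signal is sufficient to cause pollen abortion in ShijinB, strongly supporting orfH79 as a cause of cytoplasmic male sterility. The roughly 50% abortion fits gametophytic action, which predicts poor transgene transmission through pollen but normal transmission through eggs. The experiment does not establish the mechanism, or that the gene is necessary in the native sterile line.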